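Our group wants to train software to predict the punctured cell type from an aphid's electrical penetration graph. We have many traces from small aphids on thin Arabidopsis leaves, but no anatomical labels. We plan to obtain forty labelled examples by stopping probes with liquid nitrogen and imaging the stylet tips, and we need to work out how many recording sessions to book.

The natural plan is forty sessions, each ending with nitrogen poured on the aphid. But labels require embedded stylets, stylets are joined to the body, and a direct stream tends to remove both. Therefore, position the aphid below the blade and pour from above, freezing through the leaf.

If a fraction p retains stylets, N labels require about N/p freezes. With shielding, p is roughly one third to one half, giving 80 to 120 sessions before dissection losses and uncertain cells. That range reflects experience on melon, so estimate your own p in a pilot.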